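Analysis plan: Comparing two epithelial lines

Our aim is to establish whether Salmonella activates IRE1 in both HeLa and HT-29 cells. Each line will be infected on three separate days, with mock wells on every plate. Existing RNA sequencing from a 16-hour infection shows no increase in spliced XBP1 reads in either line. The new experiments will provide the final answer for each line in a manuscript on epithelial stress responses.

Activation will be judged primarily by IRE1 phosphorylation. Spliced reads cannot exclude activity, because infected cells may lose the splicing ligase RTCB yet retain IRE1 signalling to JNK.

1. We will sample each line at 1, 4, 8 and 24 hours to capture early activation, adding phosphatase inhibitors to protein extracts.
2. Fold activation will equal infected phospho-Ser724/total IRE1 over the corresponding mock value. The band must diminish on knockdown, and an increase must exceed variation between replicates.
3. RTCB abundance, phospho/total JNK and splicing will accompany each measurement. Independent IRE1 siRNAs, supported by KIRA6 (0.5 µM) and 4µ8C (25 µM), will test what JNK activation requires.
4. Consistently raised phosphorylation will count as active IRE1 even without splicing, which receives its own score. A negative call requires both to be flat with functioning controls. Flat splicing alone leaves the question open.

Because published experience is mixed, whoever analyses the data should verify the pattern in each line independently. Any fall in RTCB will be presented as a possible explanation only.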